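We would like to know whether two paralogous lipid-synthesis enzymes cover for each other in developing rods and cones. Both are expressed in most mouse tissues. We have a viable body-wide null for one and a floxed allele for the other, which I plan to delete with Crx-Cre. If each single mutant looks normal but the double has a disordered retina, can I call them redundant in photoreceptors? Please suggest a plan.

That conclusion depends on your driver, and healthy single mutants cannot validate it, because a paralog can conceal deletion elsewhere. The 12-kb Crx-Cre also reaches pigment epithelium. When it removes HSP90β from HSP90α-null mice, retinas form whorls and growth suffers. The same deletion by the 219-kb BAC-Crx-Cre preserves growth and early lamination, although most outer segments fail to form. Whether your enzymes would show this split is uncertain, but other tissues probably need their activity. Make your double mutant with BAC-Crx-Cre and demonstrate protein loss in rods and cones on stained sections.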